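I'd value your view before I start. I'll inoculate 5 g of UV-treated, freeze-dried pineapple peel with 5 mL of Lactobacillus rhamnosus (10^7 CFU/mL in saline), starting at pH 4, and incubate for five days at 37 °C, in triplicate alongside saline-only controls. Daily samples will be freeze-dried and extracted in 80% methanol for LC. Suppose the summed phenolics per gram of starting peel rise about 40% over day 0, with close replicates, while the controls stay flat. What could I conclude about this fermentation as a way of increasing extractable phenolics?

Let me think about what else could produce that rise. Loss of dry matter can concentrate phenolics, but you're expressing them per gram of starting peel, which takes care of that. Soaking at 37 °C, or the peel's own enzymes, could release some, but the saline controls would then rise too.

I do wonder about pH and moisture drifting over five days. The lactobacilli will probably push the pH somewhat below 4, which may slow their growth and alter their enzyme activity. But making acid is part of this fermentation, so any effect on release belongs in the result. Evaporation should be similar in the controls, and freeze-drying removes differences in water content before extraction. For drift to mislead you, it would have to raise phenolics in the inoculated flasks for some reason unrelated to the bacteria, and nothing here suggests that.

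With close replicates and flat controls, you could conclude that fermentation with L. rhamnosus works under these conditions, increasing the peel's methanol-extractable phenolics, as measured by your LC method, by about 40%.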